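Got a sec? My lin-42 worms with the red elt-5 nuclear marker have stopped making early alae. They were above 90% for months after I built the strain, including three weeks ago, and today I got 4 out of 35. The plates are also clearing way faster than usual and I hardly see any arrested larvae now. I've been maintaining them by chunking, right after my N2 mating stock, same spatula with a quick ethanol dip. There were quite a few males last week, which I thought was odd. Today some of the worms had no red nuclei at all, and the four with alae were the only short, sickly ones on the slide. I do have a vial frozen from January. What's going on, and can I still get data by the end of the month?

Your stock has almost certainly been contaminated with N2 from the spatula, and yes, you can probably still get data if you have about two weeks. A quick ethanol dip without flaming can let worms through, and the males will have mated in. That explains the nonred animals, and the healthier wild types and heterozygotes are now outgrowing your mutants. The four sickly worms with alae are probably the remaining lin-42 homozygotes.

1. Thaw the January vial today. As it's your only one, plan to refreeze from the first healthy plates.
2. Single 10 to 15 survivors. Keep lines whose progeny are all red and show the familiar short bodies, slow growth and larval arrest. Confirm early alae, and check the allele by PCR or sequencing if you can.
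3. As insurance, single about 20 short, red hermaphrodites from the current plates today. Choose L4s or younger so they haven't mated, and keep only lines that breed true for both traits. Red alone isn't enough, because the marker can segregate away from lin-42.
4. Expand the good lines on several plates at your usual temperature without letting them starve, since starvation and dauer passage can weaken the phenotype. Use plenty of parents for egg lays to allow for the arrests.
5. Score early L4s as before. A return to around 90% tells you the strain is back.

Expect roughly a week to recover and check the thaw, and another to get useful numbers. If the deadline is closer, score the survivors' first broods, which can count as data once the lines check out. If both the thaw and the reisolation fail, you would need to rebuild the strain, which probably takes you into next month.

Set aside today's count, and treat anything collected since the good result three weeks ago as suspect. From now on, maintain this strain by picking, handle it before N2, and flame the spatula. Check any other strains you chunked in those sessions too.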